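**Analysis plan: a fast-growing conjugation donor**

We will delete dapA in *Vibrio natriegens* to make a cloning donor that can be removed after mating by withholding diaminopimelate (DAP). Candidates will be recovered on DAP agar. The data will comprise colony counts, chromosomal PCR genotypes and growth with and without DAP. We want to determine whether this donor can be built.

Attempt the deletion in fed and complemented cells side by side. In this species, removing the last Asd or aspartate kinase yields no mutants despite DAP. That rests on sparse evidence from one background, and whether dapA behaves likewise is open.

Fed cells will carry empty vector and receive DAP, lysine, threonine and methionine. Complemented cells will carry dapA without the guide target or homology arms. Only PCR-confirmed deletions count. If neither group yields any, we will check editing and expression. Donor development will proceed only if fed cells yield DAP-dependent mutants.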